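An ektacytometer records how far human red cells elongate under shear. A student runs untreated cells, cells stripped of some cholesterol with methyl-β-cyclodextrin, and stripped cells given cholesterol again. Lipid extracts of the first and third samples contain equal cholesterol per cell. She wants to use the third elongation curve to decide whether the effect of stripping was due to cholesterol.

Begin with what extraction measures. Write a cell's cholesterol as T = R + C + U, where R lies in rim domains, C in central domains and U outside domains.

The assay returns only T. Any loss from R balanced by a gain in U is therefore invisible. Add-back can leave exactly this state, with full content, missing rim domains and poor filterability.

A second measurement must therefore preserve position. Label live cells from all three samples with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, spread them for equal times on poly-L-lysine, and image confocally at once. Total brightness is another sum, and the probe binds outside domains, so count patches.

With r rim patches and c central patches per cell face, domain number is N = r + c and rim fraction is F = r/N. Repletion is complete only if T, N and F all match untreated values, within tolerances set beforehand from untreated replicates.

If only T matches, abnormal elongation cannot exclude cholesterol, although a causal role for rim domains remains unproven.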